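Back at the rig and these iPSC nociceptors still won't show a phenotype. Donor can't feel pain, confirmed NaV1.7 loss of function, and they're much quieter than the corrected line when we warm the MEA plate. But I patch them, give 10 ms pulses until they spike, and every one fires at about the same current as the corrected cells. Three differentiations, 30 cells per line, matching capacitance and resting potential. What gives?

Your 10 ms pulses are probably bypassing the job NaV1.7 does. It amplifies slow, small depolarizations toward threshold, whereas a brief, strong pulse gets the cell there directly and lets other sodium channels make the spike. Switch to 1 s ramps of increasing size, and 1 s steps up to four times rheobase, on every cell. I'd expect the donor cells to need more ramp current and fire fewer spikes. Set a ramp ceiling that most corrected cells fire below. If a cell spikes to steps but never to ramps, count it as above that ceiling, since dropping it could hide your phenotype.

Temperature comes next, if you patch at room temperature. Your MEA difference appears with warming, so run the same protocols at that temperature, measured beside the cells, and include a minute without injected current to catch spontaneous firing.

Also check the voltage you start from. Matching resting potentials can still hide the difference if both lines sit near -50 mV, where much of the corrected line's NaV1.7 is inactivated. Test from rest and after a few seconds at -75 to -80 mV.

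The quickest way to sort these out is to put a selective blocker, such as 100 nM PF-05089771, on corrected cells. Allow around ten minutes with some depolarization, since block is slow and state dependent. Use whichever protocol it affects most for your comparison, and confirm that donor cells ignore it. If nothing changes, measure the blocker-sensitive current in voltage clamp, because the cells you're picking may need longer to mature.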